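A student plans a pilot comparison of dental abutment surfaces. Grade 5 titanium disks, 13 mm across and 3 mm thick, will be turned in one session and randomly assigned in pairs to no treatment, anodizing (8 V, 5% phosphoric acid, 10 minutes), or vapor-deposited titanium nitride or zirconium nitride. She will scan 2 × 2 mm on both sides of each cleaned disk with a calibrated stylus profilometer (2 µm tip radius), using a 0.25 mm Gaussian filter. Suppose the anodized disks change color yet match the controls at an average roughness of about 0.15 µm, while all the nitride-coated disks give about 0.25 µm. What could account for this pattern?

Anodic oxide on titanium grows by roughly 2 nm per volt, so 8 V gives a film of about 15 to 20 nm. Growth largely stops once that thickness is reached, well within ten minutes, and the voltage is far below that needed for sparking and cratering. Such a film can produce a pale gold interference color while simply following turning grooves several hundred nanometers deep.

Vapor-deposited nitrides are typically a few micrometers thick, roughly a hundred times more. If independent roughness contributions add approximately in quadrature, going from 0.15 to 0.25 µm requires about 0.2 µm of new texture. Droplets or nodules around a micrometer high, covering roughly a tenth of the surface, could supply that, and cathodic arc deposition commonly produces such features. A 2 µm tip would register them, and a 0.25 mm filter would retain them.

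Different underlying turning marks are a possible alternative, since tool wear can change roughness within a session. However, the disks would need to differ by about two thirds, with the four roughest of eight all assigned to nitride. Under random assignment of individual disks, that has a chance of about 1 in 70, even if such variation exists. The stylus could also miss fine anodic pores, but those would contribute little at this scale.

The pattern most likely reflects the treatments themselves: anodizing adds a thin, conformal oxide that changes color without measurably changing roughness, while nitride deposition adds droplets, growth defects or texture from preparatory ion etching. Electron microscopy and the coater's process details would distinguish among those sources.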